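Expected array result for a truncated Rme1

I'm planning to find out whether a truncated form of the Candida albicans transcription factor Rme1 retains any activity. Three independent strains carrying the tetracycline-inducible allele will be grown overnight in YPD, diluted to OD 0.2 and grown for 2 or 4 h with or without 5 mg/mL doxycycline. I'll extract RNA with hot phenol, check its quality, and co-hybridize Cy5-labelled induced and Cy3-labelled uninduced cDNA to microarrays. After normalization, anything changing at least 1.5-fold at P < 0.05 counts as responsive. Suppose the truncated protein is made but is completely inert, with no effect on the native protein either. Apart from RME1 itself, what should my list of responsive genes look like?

A two-colour array reports every difference between the two cultures. Yours differ in both the truncated protein and the doxycycline, so an inert protein will give a nearly empty list only if the drug itself does very little.

Doxycycline is an antibacterial, and at the usual inducing dose for Candida, about 40–50 µg/mL, its effects on the fungus are fairly modest. But 5 mg/mL is about a hundred times that, or roughly 10 mM. Doxycycline chelates iron and other metals, and at this concentration it far exceeds the micromolar iron in YPD and also exceeds the magnesium. It can inhibit mitochondrial translation as well. Two to four hours is ample time for a transcriptional response, and growth may slow too.

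Your list should therefore be substantial even with a completely inert protein, plausibly running to hundreds of genes, although the number can't be predicted closely. I would expect iron acquisition and stress genes to rise, respiratory and other iron-dependent genes to shift, and ribosome biogenesis genes to fall if growth slows. All three strains receive the same drug, so these changes will replicate and pass your thresholds. Normalization won't remove gene-specific responses, and you could easily mistake them for residual Rme1 activity.

First check whether 5 mg/mL is a unit error, and bring the dose down to about 50 µg/mL. Then run an empty-vector strain with and without doxycycline at both time points, and include a dye swap. A strain expressing full-length Rme1 would show you what real activity looks like. Count as evidence of activity only those responses that differ between the truncation strain and the empty-vector strain. In that comparison, an inert protein should leave little besides RME1 and a few chance hits.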